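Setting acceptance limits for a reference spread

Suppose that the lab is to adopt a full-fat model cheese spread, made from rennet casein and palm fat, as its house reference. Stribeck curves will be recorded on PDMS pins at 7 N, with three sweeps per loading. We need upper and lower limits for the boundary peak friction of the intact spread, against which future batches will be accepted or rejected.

Build the limits from first sweeps of fresh aliquots.

1. Clean the surfaces before every 1 g aliquot, so that no sheared spread carries over.
2. Confirm that the high initial peak returns with fresh spread on the same cleaned pins. Otherwise, suspect running-in, condition them and retest.
3. Average first-sweep peaks within each reference batch, and set limits from the variation between batches. Later peaks are lower and narrower, so including them would centre the limits too low.
4. Judge new batches by the same procedure, filing later sweeps separately.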